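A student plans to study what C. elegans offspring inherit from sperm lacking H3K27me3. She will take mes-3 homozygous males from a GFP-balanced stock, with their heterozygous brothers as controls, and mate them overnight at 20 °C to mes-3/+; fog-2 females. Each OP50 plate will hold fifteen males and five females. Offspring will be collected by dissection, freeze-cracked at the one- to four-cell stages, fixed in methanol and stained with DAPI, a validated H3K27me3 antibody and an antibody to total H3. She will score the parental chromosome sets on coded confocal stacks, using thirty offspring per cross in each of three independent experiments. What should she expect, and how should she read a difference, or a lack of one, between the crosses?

Sperm chromosomes in C. elegans retain histones and can carry H3K27me3 into the embryo. Homozygous mes-3 males from a balanced stock received maternal MES-3, which supports germline development, but that supply and the mark it made should be greatly diluted by the time sperm form. They are therefore likely to be fertile while producing sperm with little or no detectable H3K27me3.

The heterozygous females supply active methyltransferase as well as marked chromosomes, which raises the risk that the paternal set gains the mark before scoring. In early embryos, however, the enzyme mainly maintains existing methylation, so substantial recovery by four cells is unlikely, and one-cell embryos give the most direct view. The fog-2 mutation excludes self progeny. The balancer, if it is a translocation, can produce aneuploid control embryos, but these should still cleave early and carry marked chromosomes. Its GFP is unlikely to resemble a chromosomal signal at these stages.

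Freeze-cracking and methanol can leave antibody access uneven, mimicking loss of the mark. Total H3 tests that possibility, and the maternal chromosomes provide a positive control within each embryo. Parental identity is clearest before the pronuclei meet, when the maternal one usually lies nearer the polar bodies, and becomes less certain as the sets mingle.

She should proceed as designed, expecting both sets to stain in controls and only the maternal set in the mutant cross, with partly stained nuclei at two and four cells. That difference, repeated across the three experiments with H3 intact, would mean that the sperm's unmarked state persists despite maternal enzyme, without establishing any effect on gene expression. Equal paternal staining would suggest residual sperm methylation or rapid restoration, the latter favoured if signal rises with stage, and would not disprove inheritance. Absent staining on both parental sets would point to technical failure.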